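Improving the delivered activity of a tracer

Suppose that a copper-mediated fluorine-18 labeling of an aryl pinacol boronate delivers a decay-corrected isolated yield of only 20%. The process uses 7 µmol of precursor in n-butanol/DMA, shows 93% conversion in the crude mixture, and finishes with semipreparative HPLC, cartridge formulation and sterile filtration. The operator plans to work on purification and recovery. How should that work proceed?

Proceed with the recovery work. Pre-stirring copper with fluoride helps when labeling itself is poor, as with the [18F]PPY1 boronate at low loading, but 93% conversion leaves it little to add.

1. Keep the reaction unchanged, since it already incorporates nearly all the sampled fluoride.
2. Assay the emptied reactor, HPLC fractions, cartridge, waste and filter, because each can hold missing activity.
3. Correct all readings to one time, so that decay is not mistaken for loss.
4. Fix the stage that loses the most product first, because it offers the largest return.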